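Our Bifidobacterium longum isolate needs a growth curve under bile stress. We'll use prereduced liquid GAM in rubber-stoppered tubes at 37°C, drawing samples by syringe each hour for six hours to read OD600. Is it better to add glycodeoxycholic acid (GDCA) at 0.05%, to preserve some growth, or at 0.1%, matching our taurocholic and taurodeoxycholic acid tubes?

Your measurement relies on the culture passing freely through a needle hours after mixing. Any medium that firms up meanwhile yields unrepresentative samples, and changing the organism may not remove that tendency. Your higher dose could cost you the end of the curve, or distort it unpredictably into apparent tolerance or sensitivity.

Choose 0.05%. With lactobacilli, limited evidence indicates that GAM containing 0.1% GDCA can progressively gel, while 0.05% can be followed for six hours. Both your other salts are usable there at 0.1%. The cause is unknown, including whether cells contribute, so for Bifidobacterium this is a suspicion to test. Incubate each mixture for six hours, inoculated and sterile, tilting and drawing a sample hourly. Each should flow as easily as plain broth. If one doesn't, reduce its concentration and repeat.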